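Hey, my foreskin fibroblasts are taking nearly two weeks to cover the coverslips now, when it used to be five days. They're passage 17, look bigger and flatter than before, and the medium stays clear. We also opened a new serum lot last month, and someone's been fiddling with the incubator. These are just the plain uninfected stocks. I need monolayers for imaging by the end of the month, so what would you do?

I'd thaw an earlier vial today, ideally below passage 10. Bigger, flatter, slower fibroblasts are most likely becoming senescent, which can happen by passage 17 after hard splits and won't reverse. If you have no vials, ask a neighbouring lab for a growing flask.

Use DMEM with 10% serum from a proven lot, split no harder than 1:3 or 1:4, and allow one to two weeks for recovery and expansion. Meanwhile, check the other suspects:

- The new serum could be contributing. Grow young and old cells in both the new and a proven lot, and count after four days. Poor growth that follows the serum implicates the lot, while old cells lagging in both points to age.
- The incubator could be off. Verify 37°C and 5% CO2 independently, fill the water tray, and use another one until you're sure.
- Mycoplasma slows growth without clouding the medium. Run a PCR test, keep the new cells separate, and discard any positive cultures.

For your deadline, seed about 100,000 cells per coverslip in a 24-well plate, which should give monolayers in two to four days. You can seed the current cells densely as a backup if they test clean, though senescence may affect your results. Confluent monolayers keep for a couple of weeks with weekly feeding, so make them early, and freeze some young vials as you expand.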